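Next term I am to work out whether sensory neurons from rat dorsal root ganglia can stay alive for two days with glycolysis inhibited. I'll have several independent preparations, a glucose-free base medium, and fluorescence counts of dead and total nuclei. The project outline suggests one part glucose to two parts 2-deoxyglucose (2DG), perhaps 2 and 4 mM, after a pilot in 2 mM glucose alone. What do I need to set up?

That pilot could pass and still leave me with a lethal mixture. Mouse hippocampal neurons in sparse culture show no clear extra death in 2 mM glucose, yet 2/4 mM glucose/2DG kills more of them than 10/20 mM, which they tolerate. Equal ratios don't mean equal toxicity. The evidence is limited, and neither finding is established for rat sensory neurons, so I need my own comparison.

I'll lead with 10/20 mM and treat 2/4 mM as a separate candidate. Each gets a partner with equal glucose and mannitol replacing 2DG, and every preparation gets normal-medium wells. My death score will be propidium iodide-positive nuclei over Hoechst-positive nuclei, at 48 and 96 hours.

Excess death in a mannitol partner means I fix the medium first. Excess death only with 2DG means I compare more 1:2 pairs with their own controls, without presuming that dilution helps.

I also need NADH/NAD+ at two hours to be lower than in the partner, as indirect evidence of inhibition. I'll take forward only a pair that shows this and survives like its controls.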